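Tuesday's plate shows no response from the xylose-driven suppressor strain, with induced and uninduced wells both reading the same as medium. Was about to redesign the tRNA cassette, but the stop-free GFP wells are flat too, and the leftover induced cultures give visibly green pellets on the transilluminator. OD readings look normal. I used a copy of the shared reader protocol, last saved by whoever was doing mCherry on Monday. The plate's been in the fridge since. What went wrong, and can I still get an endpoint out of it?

The reader was almost certainly still set for mCherry. Green pellets show that GFP was made, and the flat stop-free control points to detection, so leave the cassette alone. Tuesday's data file should confirm the wavelengths.

You can probably rescue the endpoint, since GFP keeps for days in the fridge. Bring the plate to room temperature, clear any condensation and resuspend the cells. Read at about 485 nm excitation and 515 nm emission, setting the gain on the stop-free wells. If those stay flat, check the dichroic and read position.

Reread OD too, subtract the blanks and compare fluorescence per OD. GFP may have matured further in storage, so compare within this plate and repeat for final numbers. Save the corrected protocol under your own name.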